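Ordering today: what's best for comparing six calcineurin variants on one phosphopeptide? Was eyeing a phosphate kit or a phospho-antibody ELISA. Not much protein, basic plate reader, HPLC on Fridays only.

Order a malachite green phosphate kit. It measures product directly, needs only absorbance at about 620 to 650 nm, and gives rates more easily than an ELISA, where you would be measuring a small loss from a large, nonlinear signal. Add calmodulin, clear half-area plates and enough peptide at 95% purity or better. The RII phosphopeptide is the standard if you haven't chosen one.

Start with 25 to 50 µL reactions at 30 °C in 50 mM Tris pH 7.5, 100 mM NaCl, 6 mM MgCl2, 0.5 mM CaCl2, 0.5 mM DTT and 0.1 mg/mL BSA. Use 100 to 150 µM peptide and 250 nM calmodulin, and titrate wild type from about 5 to 50 nM. That takes at most about 200 ng of enzyme per well.

Choose an amount that gives a clear signal at around 10% conversion or less, then run all six variants alongside wild type, with four time points over 30 minutes in duplicate. Stagger the starts so that you can stop everything together with the acidic reagent. Include phosphate standards in the same buffer, plus no-enzyme and no-peptide blanks. Compare slopes per amount of enzyme, checking concentrations on one gel. If variants differ, a peptide titration will separate KM from kcat effects.

Test your protein stocks for phosphate first, and desalt anything stored in PBS. Use disposable plastic, since detergent residue on glassware can turn the blanks green.

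Use Friday's HPLC to confirm the key differences, or as the main assay if phosphate background won't clear. The ELISA is worth choosing only if you must work at peptide concentrations too low for phosphate detection. It would also need a check for retained enzyme, since a variant that stays bound to the peptide could block the antibody and look active.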